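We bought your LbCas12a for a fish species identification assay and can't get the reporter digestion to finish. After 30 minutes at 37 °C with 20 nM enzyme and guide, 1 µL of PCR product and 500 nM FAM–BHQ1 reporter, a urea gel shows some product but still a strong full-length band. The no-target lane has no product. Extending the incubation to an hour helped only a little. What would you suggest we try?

Try 100 nM reporter with 50 nM each of Cas12a and guide, preassembled for 15 minutes. Most likely, too little enzyme is being activated to clear 500 nM reporter. Only target-bound enzyme cuts, so also compare 1 and 3 µL of cleaned-up PCR product.

Alongside, run 10 nM synthetic target. If only that works well, check your amplicon's yield, PAM and guide match. If both are slow, try fresh guide and a buffer with 10 mM magnesium and no more than 50 mM NaCl.

For species identification, though, digestion needn't finish, and your clean no-target lane suggests the assay already works. Read fluorescence at a fixed time in a plate reader or qPCR machine, and include a closely related species to set your cutoff.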